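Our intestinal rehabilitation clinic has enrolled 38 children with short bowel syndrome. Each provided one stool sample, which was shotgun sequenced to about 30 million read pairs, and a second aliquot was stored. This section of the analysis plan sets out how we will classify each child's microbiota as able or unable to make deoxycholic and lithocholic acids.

Classification will follow baiE, requiring two independent fragments at 80% identity over 30 residues. Detecting baiG or baiI will strengthen a positive, but their absence will not overturn it. Even together, baiA, baiB, baiCD, baiF and baiH will not suffice, because all five occur in stools nearly devoid of secondary bile acids. To make negatives credible, references will cover uncultured Oscillospiraceae, Dorea sp. AM58-8, Eubacterium sp. c-25 and Clostridium scindens. We will not lower cutoffs instead, which can capture baiE-like genes outside complete operons. The rule lacks independent validation, so we will measure bile acids in stored aliquots.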